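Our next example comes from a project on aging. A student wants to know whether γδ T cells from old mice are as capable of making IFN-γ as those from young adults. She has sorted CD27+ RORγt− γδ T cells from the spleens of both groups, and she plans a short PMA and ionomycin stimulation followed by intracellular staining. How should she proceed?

She should stimulate directly, as planned, with PMA, ionomycin and monensin for about four hours at 37°C. Then she should stain, calculate the IFN-γ+ percentage of live cells, and subtract her monensin-only background.

You may remember that this recipe misses IFN-γ capacity in RORγt+ γδ T cells from the mouse small intestine. Those need 3 hours of priming, and IL-23 reveals more IL-17/IFN-γ double producers than IL-12 does. But look at her sort. Splenic CD27+ RORγt− cells readily make IFN-γ without priming, so her ordinary assay answers the question.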